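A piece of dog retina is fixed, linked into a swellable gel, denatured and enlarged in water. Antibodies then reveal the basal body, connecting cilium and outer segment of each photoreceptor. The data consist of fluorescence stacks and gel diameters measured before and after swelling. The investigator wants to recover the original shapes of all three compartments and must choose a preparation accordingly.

Dividing by an expansion factor recovers shape only where enlargement was even. Cilia tolerate 15-minute fixation, whereas canine outer segments deform, probably because stacked membranes need more stabilization. The more fragile compartment must therefore set the schedule, provided the tissue still expands. Eyecups held in 4% paraformaldehyde for 3 hours and 2% for 24 meet that condition after 90 minutes in SDS at 95°C, enlarging approximately fourfold. These times are empirical, and the minimum is unknown. Since gel size cannot establish preservation, verify rhodopsin and cone arrestin profiles against unexpanded tissue.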